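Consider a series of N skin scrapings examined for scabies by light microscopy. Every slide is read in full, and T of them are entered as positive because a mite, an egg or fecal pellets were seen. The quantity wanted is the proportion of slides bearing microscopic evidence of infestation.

Begin with how material reaches the slide. A mite either survives the blade whole or is cut into mouthpart pieces, body pieces and legs. An egg either has a complete shell or has broken, usually by hatching, into joined halves, single halves, slivers or scraps. Both kinds of remnant indicate infestation, yet neither matches a checklist of whole objects, however thorough the search.

Let F be the number of slides with such remnants but no intact mite, intact egg or pellets. If readers treat remnants as debris, T and F do not overlap, so:

Full positivity = (T + F)/N.

The recorded proportion T/N therefore falls short by F/N, and the share of positives lost is F/(T + F).

That share may approach a third, but it shrinks when pellets accompany remnants or readers already count them. Its size is poorly established, so no fixed multiplier can recover F.

It follows that F must be observed. Define mite fragments and eggshell fragments with reference images, record each beside the original three categories, and report both proportions. Where F is unknown, T/N is a lower bound.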